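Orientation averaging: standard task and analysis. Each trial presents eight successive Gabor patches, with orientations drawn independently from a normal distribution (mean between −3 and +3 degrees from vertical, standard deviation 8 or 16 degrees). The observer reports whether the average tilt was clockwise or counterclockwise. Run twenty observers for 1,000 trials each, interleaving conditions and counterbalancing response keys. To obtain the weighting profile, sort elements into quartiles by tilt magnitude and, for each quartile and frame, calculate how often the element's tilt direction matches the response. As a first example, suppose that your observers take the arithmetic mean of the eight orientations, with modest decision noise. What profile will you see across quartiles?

The profile will rise across quartiles, similarly for every frame, even though the observers weight all elements equally.

A nearly vertical element barely moves the average, so its direction matches the response at close to chance. A strongly tilted one often determines the average's sign. For a zero-mean sequence, rough match rates are 52%, 57%, 63% and 73%, slightly flattened by decision noise. This slope could easily be mistaken for outlier overweighting, because match rate confounds an element's weight with its size.

Instead, fit a logistic regression of choice on the summed signed tilts within each quartile. Arithmetic averaging predicts equal coefficients per degree, so departures from that indicate unequal weighting.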